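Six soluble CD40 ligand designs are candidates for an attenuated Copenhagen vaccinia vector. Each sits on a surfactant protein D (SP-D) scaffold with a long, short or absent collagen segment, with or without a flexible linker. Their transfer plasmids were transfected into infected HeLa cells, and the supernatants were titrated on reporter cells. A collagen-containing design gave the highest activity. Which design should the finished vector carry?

Let A be the dilution factor giving a fixed, unsaturated signal. Roughly, A = C × S, where C is secreted concentration and S is activity per unit protein. For two designs:

A₁/A₂ = (C₁/C₂) × (S₁/S₂).

The screen's concentration ratio comes from plasmids, whereas the vector's comes from viral genomes. Collagen-containing fusions can express well from plasmids and poorly from genomes, despite identical cassettes and cells. Once C₁/C₂ falls below S₂/S₁, the winner loses. Replicating the screen only refines the plasmid ratio, and matching concentrations measures only S. The missing term therefore requires viruses.

Build the winner and the best collagen-free design in parallel. The latter should retain the N-terminal peptide and coiled coil, and may benefit from the linker. Infect production cells with sequence-verified, titred stocks at matched multiplicity and harvest time. Measure A by titration and compare C by reducing immunoblot against a shared epitope. Choose the reproducibly higher A, provided replication matches the empty vector.

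Evidence for reversal covers one fusion partner, so no general correction factor can replace this measurement.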